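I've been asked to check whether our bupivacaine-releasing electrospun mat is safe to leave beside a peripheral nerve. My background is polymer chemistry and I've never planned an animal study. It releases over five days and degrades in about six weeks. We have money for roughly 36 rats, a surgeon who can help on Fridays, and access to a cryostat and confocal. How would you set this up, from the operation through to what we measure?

I'd randomise rats to sham surgery, blank mat or bupivacaine mat, with six per group collected at day 7 and week 8, covering early toxicity and recovery after degradation. Involve your vet now for ethical approval, dose limits and analgesia.

Under isoflurane, lay a sterile mat loosely beside one mid-thigh sciatic nerve, mixing groups each Friday. Check residual solvent, endotoxin, shrinkage and post-sterilisation release beforehand.

Test heat withdrawal and toe spread before surgery, daily until the block resolves, then weekly. Arrange weekend cover, watching for toe chewing and seizures.

Collect nerve with adjacent muscle, since bupivacaine is myotoxic. Score cryosections blind using H&E, CD68 for macrophages, neurofilament for axons and myelin basic protein. Reserve a glutaraldehyde-fixed segment for resin sections, which show subtle damage better. Persistent deficits or axon loss are your main warning signs.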